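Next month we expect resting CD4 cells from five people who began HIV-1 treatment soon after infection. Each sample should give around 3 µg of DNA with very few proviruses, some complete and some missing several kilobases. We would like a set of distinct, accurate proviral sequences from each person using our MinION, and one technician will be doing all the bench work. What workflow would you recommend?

Keep all the sizes together and amplify in four ten-cycle rounds. You will get enough DNA, and products up to 10 kb will survive. Size fractionation would spend your few templates, while limiting dilution would burden your technician with wells.

1. Pre-amplify six 500 ng portions per person for six cycles with LongAmp Taq and outer primers, then purify.
2. Attach unique molecular identifiers (UMIs) and universal tails in two cycles with nested primers. Purify with 0.9× beads in a buffer favoring fragments over 1.5–2 kb.
3. Run the four rounds with universal primers and ten-minute extensions at 65°C. Follow each with a 1.0× bead cleanup, seeding the next round's fresh mix with 10 µl of the 30 µl eluate.
4. Sequence, sort reads by UMI pair, and drop chimeric pairings and groups with fewer than 15 reads. Expect to recover roughly one input copy in ten.
5. Collapse similarly sized sequences above 99.5% identity to remove duplicates. Early treatment leaves closely related proviruses that this rule can combine, so report each person's resulting set as their minimum diversity.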